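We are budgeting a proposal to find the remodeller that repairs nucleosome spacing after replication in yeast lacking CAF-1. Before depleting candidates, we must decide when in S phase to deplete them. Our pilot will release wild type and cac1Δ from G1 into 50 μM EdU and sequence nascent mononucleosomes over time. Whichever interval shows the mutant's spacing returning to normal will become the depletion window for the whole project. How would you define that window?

Your window will only be useful if the pilot preserves normal replication, and this one may not. Wild type copes with 50 μM EdU, but cac1Δ can respond with checkpoint activation and a badly obstructed S phase. You could schedule every depletion around a delay caused by the label. Extending the time course leaves that stress in place, so budget for an isotope shift in both strains.

First make their DNA fully heavy by growth at 30°C with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate. Add alpha factor for 90 minutes. Filter and wash the cells, and keep them arrested for another hour in ordinary rich medium. Wash out the pheromone and release into light medium at 23°C, omitting EdU. Fix samples about five minutes apart between 33 and 60 minutes, plus one at 80, shifting these if your strains require it.

Purify DNA from each MNase digest and mix it into CsCl made with 1.4 g per gram of Tris-EDTA. A suitable vertical-rotor programme is 50 hours at 65,000 rpm, 18 hours at 50,000 and 3.5 hours at 28,000. Split each gradient into about 20 fractions, then dialyse and sequence the copied heavy-light and uncopied heavy-heavy material.

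Make sure the first heavy-light reads cluster on origins and move outward similarly in both strains. As origins do not fire in unison, convert that spread to age: find how far to one side of isolated origins you must go to include half the reads, and divide by 1.6 kb/min.

Now plot the spacing gap between fractions using promoter-aligned peaks, backed by dinucleosome lengths. Your window runs from the largest gap, probably about 5 bp in mid S phase, until it levels off. Complete depletion before it opens.

You will get weaker enrichment than with EdU and miss roughly five minutes behind the fork. Evidence for the EdU problem is limited and qualitative, so check replication and checkpoint status with and without label before using it in your depletion strains.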